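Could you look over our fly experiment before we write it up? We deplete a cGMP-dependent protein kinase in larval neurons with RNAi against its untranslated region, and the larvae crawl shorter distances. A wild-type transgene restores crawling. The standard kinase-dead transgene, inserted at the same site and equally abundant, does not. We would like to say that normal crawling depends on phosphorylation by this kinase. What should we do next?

Make a transgene that cannot be switched on, by changing a single residue that contacts cGMP in the regulatory domain. Your active-site substitution may have changed the protein's shape or partners as well as stopping phosphorylation. Normal abundance does not rule that out, and a second active-site mutant could fail for the same reason.

Also make a fragment that lacks the kinase domain but keeps the whole amino-terminal interaction and regulatory region. Express both new constructs alongside your existing pair, at matched levels in the RNAi background. Assay each protein's kinase activity with and without cGMP, then tabulate activity against crawling distance.

Give a rescue more weight than a failure. If any verified inactive variant restores crawling, that argues that phosphorylation is dispensable, whatever the standard mutant does. The cGMP-contact mutant still has an intact catalytic site, so check it carefully for basal activity. Rescue by the fragment in neurons lacking the gene would be firmer evidence. If every inactive variant fails, a catalytic requirement is more plausible, though unproven. Today you can say only that one mutant did not rescue.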